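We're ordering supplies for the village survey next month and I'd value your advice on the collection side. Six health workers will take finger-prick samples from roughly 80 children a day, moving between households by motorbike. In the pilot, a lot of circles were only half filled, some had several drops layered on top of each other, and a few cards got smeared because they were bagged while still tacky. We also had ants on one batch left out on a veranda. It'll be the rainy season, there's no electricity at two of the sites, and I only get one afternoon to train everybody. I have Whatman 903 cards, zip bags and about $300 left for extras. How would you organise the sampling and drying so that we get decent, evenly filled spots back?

I'd spend most of the money on closed drying boxes and silica gel, and most of the training on getting one large drop per circle.

Give each worker a ventilated plastic box with insect mesh and a rack that holds cards horizontally, apart and secure on the motorbike. Wet cards travel only in this. At base, dry them in the shade for at least four hours, or overnight in humid weather, with the table legs in tins of soapy water against ants. If they stay tacky, move the rack into an airtight tub with plenty of silica gel, which needs no power. Once spots are uniformly brown, bag each card with two sachets and a humidity indicator, replacing the sachets when it changes colour.

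For good spots, warm the hand, hold it below the heart, clean with alcohol and let it dry. Prick the side of the middle or ring fingertip with a 1.5 mm blade lancet, or use a heel lancet under six months. Wipe away the first drop, let a full one form with gentle intermittent pressure, and touch only the blood to the paper. It should soak through to the back. Never top up a circle, since three good spots beat five poor ones. If someone keeps struggling, a 50 µL disposable transfer pipette helps.

Assuming you have gloves and sharps containers, allow roughly $100 for desiccant and indicators, $90 for boxes and racks, $80 for lancets and $30 for pipettes. Check this against the number of survey days, and buy desiccant first.

At training, demonstrate for twenty minutes using the pilot's failures, then practise on consenting colleagues until everyone produces two good cards. Finish by rehearsing labelling, loading and bagging, and hand out a photo guide. In the field, have workers check both sides before leaving each house, and review every card on the first few evenings so you can correct habits early.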